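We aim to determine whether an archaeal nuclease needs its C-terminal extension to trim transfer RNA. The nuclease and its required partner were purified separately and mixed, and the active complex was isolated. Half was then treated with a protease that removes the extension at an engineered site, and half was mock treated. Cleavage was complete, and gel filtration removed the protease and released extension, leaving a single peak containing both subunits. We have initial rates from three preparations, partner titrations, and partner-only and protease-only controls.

**Design check.** Mixing can make a dispensable region seem essential when a shortened enzyme is made without its partner, apparently because it aggregates and cannot recover. Such constructs need to be co-expressed with the partner. Here, the extension was removed only after an active complex had assembled, so the shortened nuclease never had to fold or survive purification alone. We will compare the existing samples directly.

**Primary analysis.** We will confirm that the controls show negligible RNA cleavage and use rates from the plateau of each partner titration. Each initial rate will be corrected for background and divided by nuclease concentration. Within each preparation, we will divide the cleaved sample's value by the mock-treated value. We will report all three ratios and their mean with a confidence interval, treating the preparation as the unit of replication.

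**Interpretation.** A ratio near one will indicate that the assembled enzyme does not need the extension under these conditions. A ratio near zero will support a requirement, and an intermediate value will indicate a contribution. These conclusions will apply in vitro only.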